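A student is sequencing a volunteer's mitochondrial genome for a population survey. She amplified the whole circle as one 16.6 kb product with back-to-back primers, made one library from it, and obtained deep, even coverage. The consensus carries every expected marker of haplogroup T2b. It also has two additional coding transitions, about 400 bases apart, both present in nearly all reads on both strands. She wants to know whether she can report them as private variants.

**1. When would neighboring unexpected variants cast doubt on the rest of a genome?**

They would do so when the genome was joined from separate PCR products and the discrepancies followed fragment boundaries. Since mtDNA does not recombine, a change of lineage between fragments suggests that tubes were exchanged. The odd fragment might even be the only correct one, so both it and at least one majority fragment would need fresh amplification from the original extract.

**2. Could that have happened here?**

No. Her entire sequence comes from one amplicon in one library, so there were no separate pieces to exchange. The two variants have the same source as the T2b markers around them. None of those markers is missing, and the reads do not suggest a mixture.

**3. What should she do?**

She should finish the usual review of base quality and alignment at both positions. If her laboratory requires confirmation of new variants, reading those sites from a fresh PCR is enough. She can then report a T2b genome with two private transitions.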